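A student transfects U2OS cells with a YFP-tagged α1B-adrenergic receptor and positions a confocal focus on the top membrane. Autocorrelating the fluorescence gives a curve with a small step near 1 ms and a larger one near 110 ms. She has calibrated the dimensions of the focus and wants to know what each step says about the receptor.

**1. Why is it unsafe to call the small step YFP blinking?**

The focus is roughly two hundred times deeper than the membrane is thick. It includes mobile receptors on internal membranes, even when no YFP has been cleaved off. Mistaking their movement for blinking overstates the dark fraction and the number of surface receptors.

**2. What should she fit?**

She should add slow surface diffusion to fast intracellular diffusion and multiply by photophysics:

G(τ) = (1/N)[1 − T + T·exp(−τ/τT)][(1 − f)/(1 + τ/τs) + f/((1 + τ/τf)√(1 + τ/(s²τf)))] + G∞

She fixes the axial-to-lateral ratio s and starts τT at 5–10 µs, well under τf. The weight f represents a fraction of molecules only when both populations have equal brightness.

**3. Which measurement best distinguishes the explanations?**

She should enlarge the observation volume by doubling the pinhole diameter. Transit times depend on that volume, while dark-state lifetimes hardly do. A step that shifts later reflects motion, and one that remains at 1 ms should be treated as photophysics.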